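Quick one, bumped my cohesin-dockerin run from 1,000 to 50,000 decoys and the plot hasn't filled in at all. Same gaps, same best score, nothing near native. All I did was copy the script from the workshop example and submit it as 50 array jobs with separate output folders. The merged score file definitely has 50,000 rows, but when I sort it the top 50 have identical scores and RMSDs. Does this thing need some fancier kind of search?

Probably not. Fifty identical top hits from 50 jobs almost certainly means they all used the same random seed, so you have the same 1,000 decoys 50 times. Diff the score columns from two jobs to confirm.

- Look in the script and flags file for a fixed seed. In Rosetta, that's -constant_seed, possibly with -jran.
- Give each job its own, for example -constant_seed -jran $((100000 + SLURM_ARRAY_TASK_ID)), avoiding the original seed.
- Run two jobs of ten decoys and check that they differ before resubmitting.

If 50,000 distinct decoys still miss, refine the native locally. If it scores better than your decoys, sampling is the limit, so check the workshop's perturbation settings and add interface restraints. Also, many dockerins bind in two orientations about 180° apart, so check RMSD against both.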